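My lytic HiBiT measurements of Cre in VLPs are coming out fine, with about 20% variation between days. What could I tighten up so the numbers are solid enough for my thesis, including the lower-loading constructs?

A 20% spread between days is reasonable, so you only need small refinements. Run a HiBiT standard curve and a single-use aliquot of one reference VLP prep on every plate, keep the temperature and read time fixed, and dilute in low-binding tubes with 0.1% BSA.

For the low loaders, subtract a blank of particles carrying untagged Cre at matched capsid, using about three preps. Particles can give background that medium misses, and it can replicate and dilute as cleanly as real signal. Set a quantification limit at that blank's mean plus ten standard deviations, check that two dilutions agree, and keep these wells away from bright ones.

Normalise to capsid and report at least three independent preps, with all constructs compared in each run. If you haven't already, run proteinase K with and without Triton, on the untagged particles too, to show that the Cre is inside.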